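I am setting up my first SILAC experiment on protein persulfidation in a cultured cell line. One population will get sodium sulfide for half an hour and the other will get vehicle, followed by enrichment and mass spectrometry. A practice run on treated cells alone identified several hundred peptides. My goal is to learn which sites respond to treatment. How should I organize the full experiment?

First find out whether your treatment induces anything. Untreated cells also yield many enriched peptides, so the practice run cannot tell you. Half an hour of sulfide may raise almost no sites, even in an assay where polysulfide or hours of GYY4137 raises most.

Run a small pilot comparing your sulfide dose with vehicle, alongside 200 μM Na₂S₄ for 30 minutes against vehicle. Divide each enriched cysteine peptide ratio by the median ratio of non-cysteine peptides in the unenriched input. Centering the eluate would erase a broad response.

If both donors shift the ratios, scale up. If both are flat, check reagents, enrichment, and normalization. If only Na₂S₄ works, use it to map susceptible sites, or explore doses and durations if sulfide itself is your subject. Keep the positive control in the final four label-swapped replicates.

Experience varies between labs. Sulfide salts can clearly increase total persulfidation in some cells treated for 1 to 24 hours, and the reason for the difference is untested. Check any flat result by measuring total signal in identically treated cells.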